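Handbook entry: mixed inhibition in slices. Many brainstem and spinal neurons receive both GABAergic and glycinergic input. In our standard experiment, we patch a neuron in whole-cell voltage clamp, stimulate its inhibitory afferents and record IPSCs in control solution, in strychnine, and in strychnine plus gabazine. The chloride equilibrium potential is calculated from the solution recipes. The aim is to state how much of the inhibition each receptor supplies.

Most people first take the fraction of current surviving strychnine at one holding potential. However, even in a dialysed cell, the components can reverse 10–15 mV apart and up to about 30 mV below calculated ECl. A substantial conductance may then pass almost no current.

1. Using caesium and QX-314 internally, evoke IPSCs from −105 to +15 mV in each solution, so that you bracket both reversals in every cell.
2. Subtract a fitted baseline to remove voltage-gated current. Average over a fixed window, because the components differ in time course.
3. Correct voltages for junction potential and uncompensated series resistance, because subtraction requires matching membrane voltages.
4. Fit splines to allow for rectification. The strychnine curve represents GABA-A, and control minus strychnine represents glycine. Gabazine should abolish the remainder.
5. Take both slopes at −60 mV and report g_GABA/(g_GABA + g_gly), since slopes do not vanish at reversal.
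6. Compare the zero crossings, because evidence for the separation is mixed across laboratories. If yours coincide, current ratios suffice.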